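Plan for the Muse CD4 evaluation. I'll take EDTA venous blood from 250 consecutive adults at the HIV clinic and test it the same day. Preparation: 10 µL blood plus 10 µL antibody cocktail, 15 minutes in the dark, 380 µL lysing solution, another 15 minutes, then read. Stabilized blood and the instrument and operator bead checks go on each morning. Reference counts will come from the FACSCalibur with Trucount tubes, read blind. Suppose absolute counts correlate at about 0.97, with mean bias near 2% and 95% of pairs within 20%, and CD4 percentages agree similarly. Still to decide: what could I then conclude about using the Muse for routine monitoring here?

Lyse-no-wash CD4 counting relies on fresh, well-mixed anticoagulated blood, with red cells that lyse readily and lymphocytes that keep their scatter and surface staining. Same-day EDTA blood from adults with HIV is the material these assays were designed for, so your samples fit well.

The first thing I considered is whether some patients would break those assumptions. Lysis-resistant or nucleated red cells can contaminate the lymphocyte gate, and monocytes, which carry some CD4, matter more when true CD4 cells are scarce. To undermine routine use, these errors would have to be frequent or large. Your consecutive series samples them at the clinic's own rate, and agreement in both counts and percentages argues against a substantial problem. Stabilized controls behave somewhat differently from fresh blood, but you are using them only to monitor daily performance, with accuracy judged on patient samples.

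The other question is whether overall agreement holds where decisions are made. A correlation of 0.97 partly reflects the wide range of counts, so the bias and paired differences are your stronger evidence. At 200 cells/µL, a 2% bias is only 4 cells, while 20% is 40 cells. That scatter includes the FACSCalibur's own imprecision and will reclassify some borderline patients, as repeat testing on one instrument also does. Report agreement around 200 and how many patients had low counts, since that determines how firmly you can speak about that range.

With those results, you could conclude that the Muse agrees well enough with the FACSCalibur for routine absolute and percentage CD4 monitoring of adults at your clinic, using same-day venous blood, trained operators and these daily controls. Repeat borderline results when they would change management, and avoid reading small changes between visits as real. Children, capillary samples and delayed testing would need their own evaluation.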